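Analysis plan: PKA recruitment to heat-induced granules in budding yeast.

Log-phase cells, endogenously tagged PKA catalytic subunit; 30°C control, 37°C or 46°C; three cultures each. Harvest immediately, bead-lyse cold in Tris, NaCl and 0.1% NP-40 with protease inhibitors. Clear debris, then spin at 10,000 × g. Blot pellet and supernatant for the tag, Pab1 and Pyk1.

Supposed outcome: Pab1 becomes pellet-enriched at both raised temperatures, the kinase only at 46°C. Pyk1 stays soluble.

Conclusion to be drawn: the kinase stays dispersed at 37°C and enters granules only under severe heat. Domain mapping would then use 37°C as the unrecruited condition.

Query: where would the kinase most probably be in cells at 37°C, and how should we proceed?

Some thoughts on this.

The blot measures what remains sedimentable after lysis, whereas the conclusion concerns location in living cells. Soluble Pyk1 argues against wholesale aggregation or trapping of unbroken cells, and immediate harvesting limits recovery. Endogenous tagging makes an overexpression artefact unlikely. The kinase pellet at 46°C is therefore reasonable evidence of a stable assembly, although loss of solubility alone does not identify it as a stress granule.

The negative result at 37°C is weaker. Lysis greatly dilutes the cytoplasm, and cold buffer containing salt and detergent changes the weak interactions that hold dynamic condensates together. Such structures can dissolve before centrifugation, and small survivors may not pellet at 10,000 × g. Severe heat tends to produce more solid assemblies that withstand this handling. The supposed pattern could thus arise from a change in granule stability, even if recruitment occurs at both temperatures.

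Pab1 appears to control for this, but it forms heat-induced assemblies of its own that persist in lysate. Its recovery does not show that a loosely bound kinase stays attached, or that a separate kinase-containing body survives. Yeast PKA subunits can enter cytoplasmic RNA granules under stress, and the Pab1 shift suggests that these cells are already reorganising their cytoplasm at 37°C. The isoform matters, with Tpk2 and Tpk3 being stronger candidates than Tpk1.

The most probable reading, held with only moderate confidence, is that part of the kinase at 37°C occupies labile cytoplasmic foci that disperse on lysis, alongside a diffuse pool. Using that temperature as the unrecruited condition risks mapping domains for stable retention while mistaking them for recruitment domains. Before mapping, the endogenous kinase should be imaged live with a monomeric fluorescent tag and a Pab1 marker at all three temperatures, maintaining heat on the stage. The 30°C culture should serve as the unrecruited reference unless imaging shows that 37°C is equally diffuse.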